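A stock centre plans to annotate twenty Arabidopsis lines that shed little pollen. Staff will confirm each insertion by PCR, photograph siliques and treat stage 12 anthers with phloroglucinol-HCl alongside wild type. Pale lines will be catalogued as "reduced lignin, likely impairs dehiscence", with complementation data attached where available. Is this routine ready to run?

The routine equates one marker with the whole of its target. Whenever some of the target lacks the marker, variation in type masquerades as variation in amount. Brain anatomists face this when counting astrocytes by the protein S100B, which many of those cells lack in certain regions.

Here the marker is coniferaldehyde and the target is lignin. The catalogue could overstate lignin loss and send users after nonexistent opening defects.

Indeed, barely stained anthers can have roughly normal lignin autofluorescence, probably owing to different composition, and dehisce on schedule. Their low output comes from pollen aborting inside. The frequency of such lines is unknown, and complementation would restore both traits in them too.

The routine therefore needs additions, each with wild type and at least three biological replicates. Staff should score opening in toluidine blue sections at stages 11 to 13, and contents in Alexander-stained intact anthers. They should image cleared endothecium at identical settings, exciting at 405 nm and collecting at 420–530 nm. Until then, entries should read, "Weak staining suggests altered lignin content or composition. The cause of low pollen release is undetermined."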